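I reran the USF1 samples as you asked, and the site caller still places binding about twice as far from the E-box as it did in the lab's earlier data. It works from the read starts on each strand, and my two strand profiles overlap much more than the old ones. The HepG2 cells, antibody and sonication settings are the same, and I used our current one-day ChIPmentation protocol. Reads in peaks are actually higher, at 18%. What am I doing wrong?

Probably nothing. The likely cause is ChIPmentation itself, assuming the earlier libraries were made by ligation. Your caller expects fragments to span the protein, with plus starts on one side and minus starts on the other. Tn5 cuts within the immunoprecipitated chromatin and can also yield fragments lying wholly beside the site, probably because it holds the cut pieces together through the washes. The strands then overlap and positioning suffers. Your 18% reads in peaks says the IP worked well.

I would go in this order:

- Check how the old libraries were made. If they were ChIP-exo, ordinary ChIP-seq won't match their precision either.
- Process both datasets identically at matched depth, and plot strand starts around the same strong E-boxes, using 200 bp and 2 kb windows to catch broad shoulders. If the overlap disappears, trimming or mate handling was responsible.
- Try MACS3 summits, using fragment coverage if you have paired reads, and refit any read distribution your caller learned from the old data. For a site list, take the nearest E-box within about 50 bp, though you can't then use motif distance to judge accuracy.

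If you need the old precision, another ChIPmentation run is unlikely to help, even with more Tn5. Elute, reverse the crosslinks and ligate adapters to the sonicated ends instead. Split one IP between tagmentation and ligation, which tests the explanation for USF1 and should give you usable data. Check the sheared input size too, since identical settings don't guarantee identical fragments.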